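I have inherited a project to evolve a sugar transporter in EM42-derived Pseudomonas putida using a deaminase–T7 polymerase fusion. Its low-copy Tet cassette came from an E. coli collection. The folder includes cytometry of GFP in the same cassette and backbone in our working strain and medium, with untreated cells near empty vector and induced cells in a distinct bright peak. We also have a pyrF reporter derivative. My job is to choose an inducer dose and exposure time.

Can I use inducer to control this system? That fails when a cassette that behaves in E. coli turns out to be almost fully on in P. putida, as TetR/PtetA on pSEVA221 can be. The evidence is limited to one cassette and lineage, and other Tet designs work, so the deciding test is the exact construct in the actual host. The folder already contains that test, and ours switches. I can do a normal dose and time calibration.

1. I'll titrate the GFP version from zero to full anhydrotetracycline, sampling at zero, one and two hours. From medians I'll calculate (induced − empty)/(uninduced − empty), then choose low, middle and full doses.

2. I'll confirm that the reporter's pyrF is flanked by a T7 promoter and terminator, and introduce the fusion plasmid. Empty-vector and polymerase-only controls will share its repair background, because polymerase alone can raise resistance.

3. I'll expose independent cultures to each dose for several durations. An uninduced set will measure background mutation, including any from slight leak. Then I'll wash out the inducer and allow equal outgrowth.

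4. I'll plate on uracil with 5-fluoroorotic acid and on uracil alone. The first count divided by the second, each corrected for dilution, gives the resistant fraction.

5. I'll measure rifampicin resistance in the same cultures as a rough indication of off-target mutation.

6. I'll sequence pyrF and the region beyond the terminator in resistant clones, since one terminator may not contain the fusion. These clones were selected for loss of function, so I won't report their mutation counts as population averages.

7. I'll choose the lowest dose and shortest exposure that give enough target mutants with acceptable off-target mutation, and use those as starting conditions for the transporter.

The existing regulator can stay, and I can start the overnight cultures today.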